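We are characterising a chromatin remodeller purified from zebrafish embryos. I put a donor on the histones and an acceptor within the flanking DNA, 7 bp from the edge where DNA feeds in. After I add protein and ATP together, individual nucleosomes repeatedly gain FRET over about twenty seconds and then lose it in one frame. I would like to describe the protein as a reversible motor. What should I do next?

Rises and resets can come from an entering dye hindering sliding, or from binding alone, which can give half the rise and equally frequent resets. Neither feature proves motor activity.

Run matched entry-labelled, exit-labelled and unlabelled nucleosomes in a native-gel sliding assay, comparing product intensity over total nucleosome intensity. If yours shifts less, the resets may be failed attempts and cannot establish reversibility. Also image enzyme without ATP and with a non-hydrolysable analogue, attributing only the excess to hydrolysis. Evidence for dye interference is limited and mixed, so check before assuming either way.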